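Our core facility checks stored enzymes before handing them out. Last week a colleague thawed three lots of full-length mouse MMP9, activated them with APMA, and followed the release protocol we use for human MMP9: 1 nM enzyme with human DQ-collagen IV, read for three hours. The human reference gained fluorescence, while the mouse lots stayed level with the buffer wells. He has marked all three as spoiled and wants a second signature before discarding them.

Keep the lots, because active mouse MMP9 would be expected to give this same plate. At 1 nM, activated human MMP9 gives a reproducible signal on human dye-quenched (DQ) collagen IV. The mouse enzyme reportedly gives no detectable digestion, even when it cleaves gelatin and peptide. The enzymes are only about 75% identical, so a release test for one needs separate validation for the other.

Repeat the check as follows.

1. Write the species of both enzyme and substrate on the release form.
2. Activate fresh aliquots with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride, and 0.05% Brij-35.
3. Read them for 30 minutes on 25 µg/ml porcine DQ-gelatin, starting at 1 nM for the mouse lots and 0.25 nM for the human reference. Include no-enzyme blanks. These starting concentrations do not imply an activity ratio.
4. Dilute each enzyme to find where its initial rate is proportional to concentration. Within that range, compare lots using (sample slope − blank slope) / enzyme concentration.
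5. Run the same aliquots at 1 nM on 25 µg/ml human DQ-collagen IV for three hours at 37°C, with excitation at 495 nm and emission at 515 nm. Expect only the human trace to rise.
6. Read the plates together. If a mouse lot cleaves gelatin and the human reference cleaves the collagen, the flat trace is specific to that pairing. If the lot also fails on gelatin, investigate its activation or quality.

The mouse finding rests on a single report with no detection limit, which makes step 5 worth doing. Its cause is unknown, and it does not tell us what happens on mouse collagen IV or with more enzyme. Base the release decision on gelatin.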